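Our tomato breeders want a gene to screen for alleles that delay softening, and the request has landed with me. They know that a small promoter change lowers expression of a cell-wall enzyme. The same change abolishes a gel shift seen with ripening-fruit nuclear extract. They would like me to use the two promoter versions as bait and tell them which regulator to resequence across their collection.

A wrong name from me could cost them a season, so the purification deserves the care. Simply comparing the two baits risks a haystack of incidental binders, with the regulator dismissed because some also clung to the altered DNA.

I'll prefractionate extract from the most active ripening stage, set gel-shift salt, and titrate poly(dI-dC). The essential move comes next. Half gets precleared on altered-DNA beads, and the unbound material is captured on fresh normal-DNA beads. The other half takes the reverse route. Each sheds sticky proteins in round one, and the reverse half sheds the regulator too, making it a useful negative.

I know of little evidence for this in plants, so I'll assay every supernatant and eluate. Substantial loss on altered DNA, or decay during the incubations, rules it out. After matched washes and salt elution of the second beads, only the normal-DNA eluate should shift the probe.

Spectral and peptide counts against the matching control will set my shortlist. The breeders get a gene, or several subunit genes, once translated protein matches the native shift and antibodies supershift the fruit complex.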